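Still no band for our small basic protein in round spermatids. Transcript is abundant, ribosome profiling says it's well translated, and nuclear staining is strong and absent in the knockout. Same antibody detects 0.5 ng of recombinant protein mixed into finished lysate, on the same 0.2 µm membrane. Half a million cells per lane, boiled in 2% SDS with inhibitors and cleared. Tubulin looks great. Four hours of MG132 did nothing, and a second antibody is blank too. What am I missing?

You're probably discarding it when you clear the lysate. The knockout-controlled staining says the protein is there, and the spike shows that transfer and detection work, but adding it to finished lysate bypasses extraction. Very basic proteins can pellet with unsheared DNA or form insoluble complexes with SDS, while tubulin dissolves perfectly well.

The quickest test is to make the same prep and keep the pellet, including any stringy material. Sonicate it in 8 M urea, 2% SDS and 100 mM DTT, leave it for 30 minutes at room temperature, and load it without spinning. Run equal cell equivalents of supernatant alongside, with knockout cells treated identically. Also spike recombinant protein into knockout cells before lysis. Losing that spike implicates the prep, although recovering it doesn't prove that the native protein is released.

In the same run, lyse an equal cell pellet with 300 mM NaCl in your SDS buffer (avoid KCl, which precipitates SDS). Salt can recover protein that SDS alone misses, possibly by weakening ionic interactions. It may not release yours, but if it gives a band that the knockout lacks, use it for every sample.

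If the protein is trapped with DNA, digest with Benzonase and 2 mM MgCl2 before adding SDS, then sonicate and skip clearing. If it has several cysteines, disulfide crosslinking is the next suspect, and the reductant needs to be in the lysis buffer, since adding it after the spin is too late.

If it stays insoluble, switch to acid extraction. Treat nuclei from a few million cells with 10 mM DTT, extract in 0.2 M sulfuric acid on ice for at least an hour, and spin. Precipitate the supernatant with 20 to 25% TCA, wash with cold acetone, and keep every fraction. For a protein as arginine-rich as a protamine, use a 15% acid-urea gel and transfer in 0.7% acetic acid, running both toward the negative electrode.

If those fractions are blank too, consider a modification that the recombinant lacks, which could shift the band or mask the epitope, although two blank antibodies make masking less likely. Probe the full lane, including the stacking gel, then send the pellet and acid extract for mass spectrometry. Tell the facility how basic it is, because trypsin may cut it too finely.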